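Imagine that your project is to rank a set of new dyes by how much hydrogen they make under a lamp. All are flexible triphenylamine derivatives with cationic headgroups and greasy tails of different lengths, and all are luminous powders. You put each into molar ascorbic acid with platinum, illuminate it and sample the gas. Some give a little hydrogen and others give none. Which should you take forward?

You cannot choose yet, because you may only have ranked how easily they dissolve. Dyes like these become emissive and reactive when packing stops them moving. Surely, you say, all that electrolyte pushes them together? It may do the opposite. Excess ascorbate can dissolve a cationic dye, probably by replacing its counterion, even if you began with an iodide salt. You need a charge-diffuse anion, such as iodide or hexafluorophosphate, which joins the aggregate. Chloride, bromide and nitrate do this much less well.

First, then, titrate sodium iodide into each dye in the real donor solution. Follow the fluorescence quantum yield until it rises and flattens, and confirm particles by microscopy. Repeat whenever you change medium, since the requirement can move from below one millimolar to tens of millimolar.

Second, set up the reaction on that plateau. Begin with 0.1 mM dye in 1 M ascorbic acid at pH 4. Add 3 nm platinum nanoparticles to about 8 µM platinum, followed by 25 µL of 1 M sodium iodide per millilitre of final mixture, or whatever your titration requires. Yes, the platinum can still work. Purge with nitrogen and stir under white light at 100 mW/cm².

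Third, make the particles quickly and give every sample the same thermal history. Annealing grows handsome crystals but can cost you about tenfold in hydrogen, probably partly through lost surface area. Fluorescence may fall much less, so never rank by brightness alone.

Fourth, run a partner vial with water in place of salt. Also filter a reacted suspension and test solid and filtrate. Activity should depend on assembly and remain with the solid.

These figures rest on few replicates in one dye family, so compare quick and annealed samples yourself. Remember, too, that carboxylic acid headgroups may need acid as their trigger, while rigid, planar dyes may lose emission on assembly and benefit from crystalline order.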